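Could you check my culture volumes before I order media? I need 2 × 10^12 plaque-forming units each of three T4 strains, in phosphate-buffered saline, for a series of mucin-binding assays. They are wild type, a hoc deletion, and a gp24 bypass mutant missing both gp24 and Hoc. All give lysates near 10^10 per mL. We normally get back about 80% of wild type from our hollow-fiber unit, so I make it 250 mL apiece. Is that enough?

Your arithmetic works for wild type, with no margin, but the 80% cannot be carried over to the double mutant. Heads without gp24 and Hoc can lose infectivity in hollow fiber even at modest pressure, despite Hoc's reputation as dispensable. The evidence is too limited to supply a correction factor, so measure recovery before ordering.

Plan on gravity size exclusion for that strain. Load a small portion onto Sepharose 4B equilibrated in your buffer and collect the void peak. Divide total plaque-forming units out by total units in, each being titer times volume. The lysate you need is then 200 mL divided by that fraction, plus a reserve. Spread it over several column runs, and check that the diluted product suits your assay.

Should you want to filter either mutant, first run aliquots beside wild type with your real pressure, flow and pass count, keeping unpumped controls in buffer. Titer every stage, the permeate and a rinse in replicate that day. Remember that an unchanged titer after tenfold concentration means 90% is gone. Commit the batch only when repeated pilots meet your target, and retiter before the assays.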